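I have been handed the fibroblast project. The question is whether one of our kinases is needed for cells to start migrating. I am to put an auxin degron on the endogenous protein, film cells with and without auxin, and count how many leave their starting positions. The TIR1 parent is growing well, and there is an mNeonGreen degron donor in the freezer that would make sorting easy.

What I need most is a vehicle control with a fully working kinase. If mNeonGreen impairs it and migration demands high activity, both dishes will look equally poor, however cleanly the protein disappears. Even a growth response to auxin would not rule that out. I am tracking cells and never imaging the kinase, so I will build linker, minimal degron and HA instead. That means selecting with a separate drug marker, genotyping clones and blotting for HA. Small tags are no guarantee, so I will check that untreated clones migrate like the parent.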